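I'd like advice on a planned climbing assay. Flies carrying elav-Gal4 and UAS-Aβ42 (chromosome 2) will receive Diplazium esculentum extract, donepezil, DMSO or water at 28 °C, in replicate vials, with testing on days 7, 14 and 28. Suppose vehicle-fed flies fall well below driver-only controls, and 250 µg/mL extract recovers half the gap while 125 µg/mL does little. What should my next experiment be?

Measure Aβ42 in fly heads next, alongside a repeat climbing assay at 125, 250 and, if tolerated, 500 µg/mL. Use independent crosses, include extract-fed driver-only flies, and assay soluble and insoluble peptide by ELISA at the age of clearest rescue.

The insertion site is unlikely to explain your result. Treated and vehicle flies carry the same insertion, so it cannot itself create their difference, and one copy rarely disrupts a neighbouring gene enough to impair climbing substantially.

Recovering half the gap is worth pursuing. Lower Aβ42 would point towards reduced accumulation, while unchanged levels would suggest protection downstream. Similar improvement in driver-only flies would indicate a general locomotor benefit.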